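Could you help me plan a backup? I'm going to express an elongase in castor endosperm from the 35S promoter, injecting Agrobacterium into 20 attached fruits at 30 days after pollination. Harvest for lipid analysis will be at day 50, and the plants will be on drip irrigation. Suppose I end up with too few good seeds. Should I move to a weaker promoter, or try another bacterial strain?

Both options change what goes in, while leaving the maturity of the recipient alone. A delivery procedure can be fatal to young tissue whatever it carries, and when the deaths are spread over weeks, they are easily blamed on the cargo.

Your seeds will be just starting to store oil at day 30, and must then last 20 days. Castor injected at that age or younger nearly always aborts in that time. Continuing cell division is a possible explanation. You could spend months recloning an elongase that was never harmful.

I'd try older seeds before either option, and wouldn't wait for the failure. Go in at about 40 days, when oil is accumulating fastest, and harvest at 60. Dilute the bacteria to an optical density of 0.2 and give each seed a second hole so that pressure can escape. Losing 50–60% is normal even so, which means your 20 fruits would leave only eight to ten. Inject at least 25 if you need ten, plus an allowance for non-expressers. Treat an empty-vector group at the same age, and revisit the promoter if the elongase group aborts clearly more often or shows little activity, since 35S can give less active protein in this tissue than the seed-specific glycinin promoter.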